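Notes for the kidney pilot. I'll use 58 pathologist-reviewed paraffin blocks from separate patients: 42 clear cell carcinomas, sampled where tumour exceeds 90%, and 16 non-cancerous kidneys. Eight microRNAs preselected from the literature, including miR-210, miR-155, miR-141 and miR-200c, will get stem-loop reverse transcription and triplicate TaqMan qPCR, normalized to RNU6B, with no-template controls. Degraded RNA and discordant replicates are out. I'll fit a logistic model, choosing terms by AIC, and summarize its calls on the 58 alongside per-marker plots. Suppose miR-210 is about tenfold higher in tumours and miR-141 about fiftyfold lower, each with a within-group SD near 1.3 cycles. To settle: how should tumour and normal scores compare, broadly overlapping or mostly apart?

The scores should be mostly apart, with little or no overlap.

A tenfold rise in miR-210 is about 3.3 cycles, or 2.6 within-group SDs. A fiftyfold fall in miR-141 is about 5.6 cycles, or 4.3 SDs. With roughly normal distributions, a midpoint cutoff would misclassify around 10% of samples using miR-210 alone and 1–2% using miR-141 alone, which is about one of my 58. Combining them should do at least as well, and their difference also cancels variation in RNU6B.

Could choosing terms and scoring on the same samples manufacture that separation? It would matter if I were searching many weak candidates, but I have eight preselected markers, and one nearly separates the groups without any model. Reusing the samples might flatter the tally by a case or two, which leaves the conclusion intact.

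Separation may well be complete, in which case I'll use a penalized fit to keep the logistic coefficients finite. I expect two distinct score clusters, with roughly 56 to 58 correct calls.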